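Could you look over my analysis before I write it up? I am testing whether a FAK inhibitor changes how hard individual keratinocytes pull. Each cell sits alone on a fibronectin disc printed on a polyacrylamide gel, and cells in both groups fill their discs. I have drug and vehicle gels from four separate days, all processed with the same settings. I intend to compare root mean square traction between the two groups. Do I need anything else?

Each of your maps comes from one cell deforming the gel beneath a fixed area. In sheets, maps also reflect confluence: control traction can fall steeply at closure while treated cells hold steady, reversing the comparison. That possibility calls for testing several coverages. Your cells have no neighbours and no sheet to close, and your question concerns individual cells, so proceed as planned. Average by gel and then by day, calculate ln(T_drug / T_vehicle) from each day's tractions, and give the mean and confidence interval as the effect on isolated keratinocytes.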